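Anyone imaging a purified protein would assume that regularly repeating lumps are its domains. I have been reading that on septins, which bind membranes, they are probably bacterial lipid, spaced regularly because the binding sites are. What I take from this is that a passenger can share both the look and the position of the real thing.

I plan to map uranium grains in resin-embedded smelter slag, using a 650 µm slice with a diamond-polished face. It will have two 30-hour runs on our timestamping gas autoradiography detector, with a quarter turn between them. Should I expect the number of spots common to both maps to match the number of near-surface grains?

I would be identifying things by look and position too, and anything carried by the specimen can satisfy both criteria. My passengers would be surface air pockets. Above about 100 µm thickness they can make weak, nonradioactive hotspots, probably through charge buildup, and they would turn with the slice just as lipid follows its filament. I suspect that slag will therefore give too many spots, with a reassuring agreement between maps.

Lipid can be assayed chemically, but my nearest equivalent, the energy spectrum, won't reliably separate pockets from grains. I'll split each spot's timestamps into 25 bins, starting from the beginning of the run. Grains should hold level, pockets should climb for roughly 4–10 hours and settle, and dust or electronic discharges should fade. I'll count the level ones and, if doubt remains, thin below 100 µm and reacquire.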